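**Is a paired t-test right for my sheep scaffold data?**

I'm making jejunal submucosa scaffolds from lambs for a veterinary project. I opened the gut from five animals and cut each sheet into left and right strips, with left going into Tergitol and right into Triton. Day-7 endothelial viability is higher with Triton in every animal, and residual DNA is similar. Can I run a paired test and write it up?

First check what was on each side. In pigs, jejunal submucosa has neighboring smooth and wrinkled regions that a lengthwise cut can separate. Endothelial viability can be tens of points higher on the smooth part, enough to flip a detergent comparison, while DNA, collagen and histology look alike. I don't know whether lambs share this pattern, so you need to test it.

Your paired test would tell you whether right-with-Triton differs from left-with-Tergitol. It cannot separate side from detergent, and a consistent side effect would also appear in every animal.

Look at spare tissue and photographs, then repeat the experiment. Separate any visibly different regions, and randomly divide each between the detergents. If the sheets look uniform, put both detergents on both sides anyway. At day 7, take Triton minus Tergitol within each region or side of each lamb. Report the means and confidence intervals with lambs as replicates, pooling only if the differences agree.

Finally, compare regions under one detergent to get your own estimate for sheep. Don't adjust your existing data with a figure borrowed from pigs.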